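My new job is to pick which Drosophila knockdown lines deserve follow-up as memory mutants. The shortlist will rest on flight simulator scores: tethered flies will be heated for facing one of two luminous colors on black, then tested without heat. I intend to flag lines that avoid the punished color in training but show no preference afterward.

Ordinarily I would center the colors at eye level, but that can leave even normal flies with almost no memory score. Low bars produce exactly the phenotype I am hunting, with good heat avoidance and nothing afterward, and a discrimination control won't expose them. I will level every head and interleave control flies with identical bars at 0° and about 20° above the eye's equator, since our genetic background could shift the best height. I will screen the lines only at a height where heat-off memory appears and repeats in fresh controls.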